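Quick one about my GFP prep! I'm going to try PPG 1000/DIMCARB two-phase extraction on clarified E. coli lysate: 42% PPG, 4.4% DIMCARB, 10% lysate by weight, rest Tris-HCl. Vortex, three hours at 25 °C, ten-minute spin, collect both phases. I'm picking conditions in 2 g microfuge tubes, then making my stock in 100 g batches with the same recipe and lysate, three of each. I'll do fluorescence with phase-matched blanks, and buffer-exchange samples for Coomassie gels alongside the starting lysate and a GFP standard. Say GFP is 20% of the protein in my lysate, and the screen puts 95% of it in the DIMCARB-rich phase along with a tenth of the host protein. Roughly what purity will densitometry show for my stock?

I'll start with a mass balance. From 100 units of lysate protein, I have 20 of GFP and 80 of host protein. The DIMCARB-rich phase receives 19 of GFP and 8 of host, giving 19/27, or about 70%.

Does that carry over from 2 g to 100 g? The composition, temperature and lysate loading are identical, so the equilibrium phases and partitioning should be too. A larger vessel mixes and settles more slowly, but thorough mixing, three hours and a spin should be enough. To pull purity down to 60%, host carryover would have to rise from 8 to nearly 13 units. I see no reason for that if the interface is sharp and I leave any precipitate behind. I would keep the vessels capped, since DIMCARB can lose carbon dioxide and dimethylamine.

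Next I ask what the gel actually sees. Coomassie responds to protein, with some bias towards basic residues, whether or not it fluoresces. Without any GFP, I would still see faint host bands near 27 kDa, and these would be counted in my GFP band. But even if a tenth of the remaining host protein ran there, apparent purity would rise only to about 73%. Unequal staining and missed faint bands could shift it by several more points, while overloading the GFP band would understate it. The GFP standard lets me confirm the position and choose a linear loading.

Could the phase components hide or distort the signal? Salt and polymer can smear lanes, and the alkaline phase could alter fluorescence, but buffer exchange deals with the gel problem, and the purity figure doesn't depend on fluorescence.

I would expect densitometry to show roughly 70% GFP, plausibly 65–75%, in the buffer-exchanged DIMCARB-rich stock. That is about 3.5-fold enrichment over the lysate, with about 95% recovery before buffer-exchange losses.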